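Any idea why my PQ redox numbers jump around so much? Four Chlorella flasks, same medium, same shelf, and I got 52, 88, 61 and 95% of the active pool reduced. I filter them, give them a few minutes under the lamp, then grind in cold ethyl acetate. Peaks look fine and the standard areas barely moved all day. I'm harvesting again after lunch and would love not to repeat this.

My best bet is the step between lamp and solvent. The pool turns over in seconds or less, so briefly shading a filter can change the result. Your steady standards make the HPLC an unlikely culprit.

Here is what I'd fix, likeliest cause first:

- Quenching may be uneven. Grind under the lamp in ethyl acetate chilled on dry ice, for a fixed time. Glass fibre filters help break Chlorella's tough walls.
- Conditions on the filters may differ. Load equal chlorophyll in a thin layer, keep it moist, mark one lamp position and time the exposure.
- Plastoquinol may be oxidising afterwards. Keep extracts cold and dark, and inject after the same short delay.
- The cultures may really differ. Compare density, pH and, if you can, Fv/Fm.

This afternoon, run three filters from one flask before doing the rest. If they scatter, it's handling. Reinject the first extract an hour later to check for oxidation. If the three agree, give each flask its own far-red and saturating-light references, since shared ones can turn different pool sizes into apparent redox differences.

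Should the scatter persist, illuminate in suspension and pipette straight into cold solvent with beads, treating the references identically and checking that total PQ recovery holds up.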